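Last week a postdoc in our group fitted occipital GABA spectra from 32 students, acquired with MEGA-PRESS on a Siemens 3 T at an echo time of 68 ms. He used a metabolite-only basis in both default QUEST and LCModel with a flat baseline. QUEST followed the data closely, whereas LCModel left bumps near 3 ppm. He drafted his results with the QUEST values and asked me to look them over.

Most people would start, as he did, by choosing the cleaner residual. But with macromolecules missing from the basis, QUEST can earn it by broadening GABA over them and an unrelated 3.2 ppm feature, probably inflating values and obscuring differences between students.

He should superimpose each program's mean GABA component on the mean data. If QUEST's spans 3.2 ppm and LCModel's does not, he should keep LCModel, bumps included. Better estimates should also follow grey matter fraction more closely, but with only 32 students, component shape must decide.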